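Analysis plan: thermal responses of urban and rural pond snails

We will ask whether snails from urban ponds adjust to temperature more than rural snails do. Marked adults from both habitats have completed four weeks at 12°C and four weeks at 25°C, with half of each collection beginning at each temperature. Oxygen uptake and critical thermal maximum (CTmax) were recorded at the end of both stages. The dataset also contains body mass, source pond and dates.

Our first step will be to determine whether the 12°C readings depend on what preceded them. Warm exposure and heat testing may outlast four cold weeks, whereas cold history appears to fade. This would understate CTmax plasticity and overstate metabolic plasticity in snails that began warm, and equal allocation would still leave half the distortion. Support comes from a single fish species, so we will check for the pattern without assuming it.

We will fit `trait ~ temperature * order + temperature * habitat + log(mass) + (1 | pond/snail)`, using log oxygen uptake and temperature-specific residual variances where needed. Period will be omitted because it duplicates the temperature-by-order interaction.

We will report one order contrast per temperature, each with a confidence interval. Separation at 12°C alone will be read as probable warm carryover, although elapsed time cannot be ruled out. Mean responses and their habitat difference will then be estimated from the first stage.

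Individual scores will be warm minus cold for CTmax and log2(warm/cold) for mass-corrected uptake. We will compare scores among snails sharing an order, and claim a habitat difference only if both orders support it.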